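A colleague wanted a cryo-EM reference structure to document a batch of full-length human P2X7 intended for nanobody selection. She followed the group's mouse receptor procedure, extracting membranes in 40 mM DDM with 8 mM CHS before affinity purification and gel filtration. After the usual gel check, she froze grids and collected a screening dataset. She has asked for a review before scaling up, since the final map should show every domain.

Images like hers record whatever order survives detergent extraction, and human P2X7 needs more sterol at that stage than mouse P2X7. With 8 mM CHS, the extracellular and membrane regions can reconstruct well while the cytoplasmic domains fade, even in intact protein. Before scaling up, she should extract fresh membranes with 40 mM DDM and about 17 mM CHS, leaving subsequent buffers alone. Support for that amount is qualitative, so she should classify both datasets in 3D and compare the share of particles showing cytoplasmic density.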